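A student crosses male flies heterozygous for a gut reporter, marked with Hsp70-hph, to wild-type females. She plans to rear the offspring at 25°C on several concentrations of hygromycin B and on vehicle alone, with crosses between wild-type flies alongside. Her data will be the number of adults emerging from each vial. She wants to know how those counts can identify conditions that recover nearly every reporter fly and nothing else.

Half the offspring inherit the reporter. If carriers survive the drug with probability c and non-carriers with probability n, drug yield divided by vehicle yield is R = (c + n)/2. Once the wild-type vials show n = 0, c = 2R.

Dose affects both probabilities, whereas inducing hph protects only carriers. Basal Hsp70 expression may leave c low at every stringent dose, depending on insertion site. She should therefore also run the series with 30-minute, 37°C shocks on days 1, 3, 5 and 7, dividing by heated vehicle yields, and choose the lowest dose giving n = 0 and R near 0.5.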